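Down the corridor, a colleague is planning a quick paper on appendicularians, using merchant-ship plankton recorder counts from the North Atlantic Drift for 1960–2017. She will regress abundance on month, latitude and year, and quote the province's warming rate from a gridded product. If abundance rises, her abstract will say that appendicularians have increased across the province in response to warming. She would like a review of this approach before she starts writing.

The abstract would overreach. In this province, temperature trends at recorder locations differ from the regional trend despite adjustment for month and latitude. Sampled water can even cool while the province warms.

She should fit temperature = month effect + a × centred latitude + b × elapsed years + Normal error twice, using one monthly 1° product: once for her sampled cell-months and once for the full grid. She should then compare b and its 95% interval, expecting a mismatch. In that case, the cautious abstract reports the appendicularian trend in the samples and omits the province-wide response.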